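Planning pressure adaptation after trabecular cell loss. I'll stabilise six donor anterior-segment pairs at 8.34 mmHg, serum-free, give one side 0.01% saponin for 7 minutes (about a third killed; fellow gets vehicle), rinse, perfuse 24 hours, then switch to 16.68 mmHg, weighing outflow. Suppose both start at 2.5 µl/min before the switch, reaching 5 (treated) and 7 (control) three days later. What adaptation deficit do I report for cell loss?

Report complete loss of the measured adaptation: outflow facility rises 0% in treated segments versus 40% in controls, a deficit of 40 percentage points, or about 0.12 µl/min/mmHg.

Both sides start at 2.5/8.34, or 0.30 µl/min/mmHg. Doubling pressure would give 5 µl/min with no change in facility, so the treated increase is entirely passive. Controls reach 7/16.68, or 0.42.

Lingering detergent is an unlikely explanation after a brief exposure, rinsing and 24 hours of perfusion, and equal starting flows argue against debris blocking outflow. Calculate the deficit within each donor pair, and report the mean and confidence interval as the effect of saponin-induced loss of about a third of the cells.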